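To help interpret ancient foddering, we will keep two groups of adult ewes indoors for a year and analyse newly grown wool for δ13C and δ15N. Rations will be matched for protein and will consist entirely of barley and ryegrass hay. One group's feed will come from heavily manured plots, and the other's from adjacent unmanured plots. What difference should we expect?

Review: I considered whether the groups might differ in some other ingredient that raises the marker, since that would exaggerate the treatment's effect. In grazing animals, the candidate is wild C4 forage, which can carry about 2.3‰ more δ15N than C3 plants growing with it. Evidence varies between regions, so field studies should check it locally.

That route requires C4 plants in the diet. Barley and ryegrass are both C3, and housed ewes can eat nothing else.

Expect higher δ15N in the manured-feed group, with little difference in δ13C. The dietary step up in δ15N should be similar in both groups and cancel. Compare the group means as planned, and attribute a clear nitrogen difference to the manuring of the feed.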